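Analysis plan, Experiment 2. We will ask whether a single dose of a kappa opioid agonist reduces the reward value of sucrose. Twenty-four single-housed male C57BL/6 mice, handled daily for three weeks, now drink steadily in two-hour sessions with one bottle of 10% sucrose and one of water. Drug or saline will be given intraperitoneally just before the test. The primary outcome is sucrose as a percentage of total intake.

Water and sucrose volumes will be analyzed separately before preference is interpreted. Even in handled mice, an unfamiliar saline injection can raise water intake, lowering preference while sucrose intake barely changes. All mice will therefore receive saline before sessions on consecutive days until dosing, since the response can persist with alternate-day injections. Dosing will proceed once water intake and preference remain within their uninjected ranges for three consecutive injected sessions, an unvalidated working criterion. These sessions will form the baseline. Lower preference with unchanged sucrose intake will not be reported as anhedonia.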